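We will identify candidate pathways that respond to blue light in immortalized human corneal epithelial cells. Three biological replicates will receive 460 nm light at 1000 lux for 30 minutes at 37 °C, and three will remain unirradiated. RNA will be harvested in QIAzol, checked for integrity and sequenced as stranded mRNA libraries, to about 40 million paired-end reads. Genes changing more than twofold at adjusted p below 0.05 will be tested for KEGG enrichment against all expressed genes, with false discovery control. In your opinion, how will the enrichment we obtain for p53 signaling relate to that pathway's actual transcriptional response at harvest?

I first wonder whether the cutoffs could manufacture enrichment. They select well-expressed, strongly responding genes, but the expressed background and false discovery control limit spurious hits. Several p53 pathway genes would have to change twofold, which is a real response even if the rest stay flat. Missing modest shifts is likelier, especially with immediate harvest.

Then I consider what else the materials do. The plastic mainly attenuates light, temperature is controlled, and QIAzol stops transcription promptly in both groups. The medium is less inert, because riboflavin absorbs at 460 nm and generates peroxide, particularly with HEPES. At roughly 3–4 J/cm², that could contribute, but it would change the cause of the response without making its measurement false.

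Immortalization also matters for naming the cause. If it used SV40 large T, p53 is inhibited, and pathway members such as GADD45A and SESN2 can respond through other stress regulators.

I expect any enrichment to reflect real changes in a subset of the pathway's transcripts at harvest, probably understating weaker responses. I'd report it as a candidate pathway, listing the contributing genes and their directions. Enrichment alone would not establish p53 protein activation, and its absence would not exclude a small or later response.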